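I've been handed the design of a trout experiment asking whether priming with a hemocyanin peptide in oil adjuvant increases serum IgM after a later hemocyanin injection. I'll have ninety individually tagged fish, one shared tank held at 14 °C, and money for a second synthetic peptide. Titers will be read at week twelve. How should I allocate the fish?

Temperature differences are the first worry with fish antibodies, but one regulated tank removes them.

My instinct is to give half the fish an unrelated peptide, which would leave a possibly active material as my only benchmark. With only two points, I can measure their separation but never learn which has shifted. If that peptide reduced anti-hemocyanin IgM, I'd mistake the loss for successful priming in the other half.

There is modest evidence from mice that an unrelated peptide can lower a later antibody response some threefold, with neither homology nor early immunogenicity to give warning. Whether trout behave that way is an open question, and only peptide-free fish can answer it.

I'll randomize thirty fish each to hemocyanin peptide in adjuvant, unrelated peptide in adjuvant and adjuvant alone, then give them all the same hemocyanin injection. I'll estimate the three differences in log10 titer with Tukey intervals. Unrelated peptide falling below adjuvant alone will mean suppression, and I'll claim enhancement only if the hemocyanin peptide tops both.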